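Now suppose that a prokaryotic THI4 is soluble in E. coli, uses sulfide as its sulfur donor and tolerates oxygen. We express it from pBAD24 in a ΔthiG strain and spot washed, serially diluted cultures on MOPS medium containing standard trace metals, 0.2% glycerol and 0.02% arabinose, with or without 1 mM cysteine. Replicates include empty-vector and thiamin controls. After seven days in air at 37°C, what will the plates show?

I first want to compare the demand for thiazole with the likely supply. A cell needs very roughly ten thousand to a hundred thousand thiamin cofactor molecules. Arabinose induction on glycerol should give something like ten thousand or more THI4 subunits, so a few turnovers per subunit per generation would suffice. Even one turnover every few hours could support growth, and seven days allows the twenty-odd doublings needed for a visible colony. THI4 makes the thiazole precursor from NAD, glycine and sulfide, bypassing ThiG, and the medium supplies iron for its metal site.

Could sulfide run short? Cells growing on sulfate make it continuously, and their total sulfur demand, roughly a hundred million atoms each, exceeds the thiazole demand by a thousandfold or more. However, cysteine synthase captures sulfide efficiently, so its free concentration is low and THI4 probably works below saturation. That should slow growth without preventing it. Added cysteine raises sulfide through desulfhydrase activity. Some will oxidise to cystine over the first days, but E. coli imports and reduces that too. Although 1 mM cysteine can cause a lag in minimal medium, it is unlikely to dominate a week's growth, and the thiamin controls would reveal it.

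I also wonder whether stored thiamin could mimic complementation. Washing removes the external supply, and internal stores support only a few divisions. That could give a haze in the densest spots, including the empty vector, but not colonies at high dilution.

I therefore expect the THI4 strain to complement in air, growing more weakly without cysteine and more strongly, probably to higher dilutions, with it. The empty-vector strain should show no real growth on either medium, since cysteine cannot replace ThiG. With thiamin, both strains should grow well.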